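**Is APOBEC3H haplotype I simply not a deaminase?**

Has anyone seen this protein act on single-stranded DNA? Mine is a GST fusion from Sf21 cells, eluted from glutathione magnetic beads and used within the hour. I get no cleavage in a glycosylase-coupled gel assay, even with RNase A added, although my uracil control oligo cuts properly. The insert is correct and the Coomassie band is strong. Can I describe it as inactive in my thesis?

The telling word is "eluted". This insect-cell fusion can lose all detectable activity coming off glutathione beads, so you cannot call it inactive yet. Neither speed nor RNase is an established fix.

Bind fresh protein, wash, and immediately use the beads themselves. Mix 18 µL of 50% slurry in reaction buffer with 2 µL of 1 µM oligo, keep it suspended at 37°C for two hours, and process the supernatant as before. Include E56A catalytic mutant beads as a negative control. Evidence for the loss is thin, so run matched eluate from that batch alongside.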